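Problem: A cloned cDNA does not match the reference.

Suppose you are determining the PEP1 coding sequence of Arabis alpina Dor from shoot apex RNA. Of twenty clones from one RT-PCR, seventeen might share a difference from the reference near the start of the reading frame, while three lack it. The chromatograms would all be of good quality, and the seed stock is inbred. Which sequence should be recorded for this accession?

Clone counts measure what a primer pair amplified, which can differ greatly from what the tissue contained. Dor produces two PEP1 coding sequences from duplicated first exons, and a different 5′ UTR primer reverses their ranking. A form making up roughly a quarter of the transcripts in vegetative apices can therefore win the count. Further colonies from that ligation will not fix this.

Remedy: Retain the three minority clones and inspect their UTRs. Amplify the same cDNA in two tubes, with a common reverse primer and different forward primers. For the new primer, start by trying a site immediately before the start codon. Compare direct Sanger reads running from a shared exon back across the first codons. Where they conflict or show double peaks, clone each product and score it on its own.

Establish where each form comes from, for example by sequencing the gene and some 10 kb of upstream DNA. Record both sequences against their genomic copies, and leave the seventeen-to-three ratio out of any statement about abundance.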